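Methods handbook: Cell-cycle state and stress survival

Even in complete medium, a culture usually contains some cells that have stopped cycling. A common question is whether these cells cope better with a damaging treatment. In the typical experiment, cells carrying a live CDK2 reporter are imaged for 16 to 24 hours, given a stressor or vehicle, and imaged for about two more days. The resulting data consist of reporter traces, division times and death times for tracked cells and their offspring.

1. Read the reporter to the end of the movie. Stress often drives cycling cells into quiescence, so labels frozen at dosing can conceal protection. With four fifths converting and fully protected, a true 50-point survival advantage would look like 10.

2. Sort lineages into those low at dosing, those that turn low later, and those active until death or the final frame. Turning low includes producing quiescent daughters and shutting down without division. Disregard the dip just before death.

3. Show each class's frequency and Kaplan–Meier curve beside the starting-state comparison, so readers can see what pooling hides.

4. Repeat with cells alive after most conversions, classified at that fixed time. Early deaths otherwise count unfairly against continued cycling.

5. Run p21-knockout and wild-type cells under stress and vehicle. Removing spontaneous quiescence should specifically worsen stress survival, though p21's other roles prevent proof.

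6. Check how common conversion is in your cells, since two groups suffice when it is rare. This approach rests on short experiments in one epithelial line and says nothing about eventual regrowth.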